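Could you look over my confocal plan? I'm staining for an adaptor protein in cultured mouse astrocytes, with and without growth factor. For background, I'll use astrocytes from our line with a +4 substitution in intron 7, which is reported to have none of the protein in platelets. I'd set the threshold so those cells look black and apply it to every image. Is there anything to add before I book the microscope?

Add astrocytes with a validated deletion, and set your threshold on those. A +4 change may only weaken splicing, so protein missing from platelets can still appear in astrocytes. Expect some staining with or without growth factor. Blacking it out would erase real signal from every image.

Stain wild-type, splice-mutant and deletion cultures together under both conditions, and image them at identical settings. Mutant fluorescence above the deletion indicates residual protein. Your line qualifies as a negative only if it matches the deletion in these cells with your antibody.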